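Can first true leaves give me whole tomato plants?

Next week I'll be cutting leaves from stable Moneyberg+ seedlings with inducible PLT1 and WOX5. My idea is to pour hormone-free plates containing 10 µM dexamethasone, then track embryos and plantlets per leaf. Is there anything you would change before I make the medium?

Best answer: Leave dexamethasone out of the plates, or you'll get carpets of globular structures that stall. Supplied locally in beads, it produces fewer embryos, but ones capable of becoming plants.

Drop sterile 1.6% alginate, 10 µl at a time, into 1% calcium chloride. Give the beads over an hour in liquid MS medium, then soak them in MS with 10 µM dexamethasone (two hours is a starting guess). Try one on top of each leaf, on hormone-free agar. From week four, count the cotyledonary embryos and grow those on.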